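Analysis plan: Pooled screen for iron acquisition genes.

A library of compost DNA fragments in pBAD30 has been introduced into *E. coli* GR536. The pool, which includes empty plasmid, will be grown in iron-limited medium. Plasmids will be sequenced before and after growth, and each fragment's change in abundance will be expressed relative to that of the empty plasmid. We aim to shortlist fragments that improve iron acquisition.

The reference must be validated before enrichment is scored. Intact pBAD30 promotes lysis through this host's ϕ80 prophage, whereas disruption of the cloning site reduces it. Irrelevant fragments could therefore gain on the empty plasmid in every replicate, and read counts would not reveal why.

1. We will separately culture the untransformed host and hosts carrying empty plasmid, an inactive insert, or a cloning-site deletion, with and without added iron.
2. OD600 will be logged every six minutes. Linear plots will be examined for pauses or falls before 0.25.
3. Supernatants from that period will be serially diluted and spotted on sensitive and Δ*fhuA* lawns. Plaques on only the sensitive lawn support ϕ80.
4. An inactive-insert clone that grows like the untransformed host, with no collapse, will be added to the pool as the reference.

Each score will be log2 of the final fragment-to-reference read ratio divided by the starting ratio. Hits must be enriched specifically under iron limitation. Because the size of the artefact in mixed cultures is uncertain, hits will be retested individually before uptake assays.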